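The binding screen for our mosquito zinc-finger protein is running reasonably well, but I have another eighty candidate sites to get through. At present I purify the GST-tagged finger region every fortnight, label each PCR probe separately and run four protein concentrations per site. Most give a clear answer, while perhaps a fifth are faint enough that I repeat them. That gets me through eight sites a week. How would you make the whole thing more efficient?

I'd stop labelling every site and screen by competition against one good labelled probe. Each candidate then needs only an unlabelled PCR product and two lanes, with full titrations reserved for the sites that matter.

First, make one protein batch large enough for the whole screen. Snap-freeze single-use aliquots with 10% glycerol, 1 mM DTT and 10 µM zinc, without EDTA, and store them at −80°C. Finger domains usually keep for months this way, but compare a thawed aliquot with fresh protein before committing. A milligram is enough for thousands of typical reactions, so your usual prep may already cover it.

Amplify and clean up all eighty candidates in one plate, and normalise their molar concentrations. Choose a protein concentration that shifts about half the reference probe, since excess protein masks competition. Premix the probe with each candidate at 10-fold and 100-fold excess, then add protein last with a multichannel pipette. Every gel needs free probe, no competitor, unlabelled reference and a length-matched nonbinder. That leaves room for five candidates on a 15-well gel, so four to six gels a week would finish the first pass in three or four weeks. Try it first on a few strong, faint and negative sites you've already scored, to check the ranking and set your cutoffs.

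I'd also stop automatically repeating the faint ones. If the controls worked, record them as weak, then put only the biologically interesting ones through direct titrations at the end, along with your key hits.

Treat negatives as provisional, since isolated fingers can miss sites that the whole protein binds, perhaps because other residues help with binding or folding. This may not apply to your protein, so make a full-length GST fusion early on and compare the two at equal molarity on a few negative and faint sites, with your reference and nonbinder. If it picks up extra sites, screen with full-length protein and retest the earlier negatives. Otherwise, carry on with the fingers.

If you can predict the binding position within each fragment, order 30 to 40 bp oligo pairs in plates, which removes the PCR and gives you plenty of competitor. If you need a direct shift for every site, or competition misses your known weak binders, add a common tail to the PCR primers and label everything with one fluorescent universal primer. Two protein concentrations per site will then do for screening.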